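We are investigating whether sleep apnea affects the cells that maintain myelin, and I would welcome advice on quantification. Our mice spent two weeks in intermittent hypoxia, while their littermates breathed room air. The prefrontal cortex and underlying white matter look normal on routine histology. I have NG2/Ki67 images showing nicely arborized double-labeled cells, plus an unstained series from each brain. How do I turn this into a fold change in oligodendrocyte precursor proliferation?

Use the unstained series to combine Iba1 with NG2 and Ki67. Normal histology and an arborized shape cannot establish identity, because microglia may express NG2 and retain their processes during division. A mild insult can mobilize them strongly: in young adult rats, expect around eightfold more dividing microglia a week after 10 Gy. That figure may not transfer to hypoxic mice, so let your sections decide.

Image at roughly 0.5 µm intervals in depth and judge the labeling that encloses each Ki67+ nucleus. Put all Iba1+ cells in a microglia/macrophage tally. Treat nonvascular NG2+/Iba1− cells as presumptive precursors, verifying on additional sections that nearly all carry PDGFRα. Give both tallies per cubic millimeter, with cortex and white matter apart.

For each condition, calculate c, the proportion of NG2+/Ki67+ cells bearing Iba1. Multiply your uncorrected fold change by (1 − c_hypoxia)/(1 − c_air) to get the figure you want. Should the staining prove impossible, describe your counts as proliferating NG2+ cells that may include both precursors and microglia.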